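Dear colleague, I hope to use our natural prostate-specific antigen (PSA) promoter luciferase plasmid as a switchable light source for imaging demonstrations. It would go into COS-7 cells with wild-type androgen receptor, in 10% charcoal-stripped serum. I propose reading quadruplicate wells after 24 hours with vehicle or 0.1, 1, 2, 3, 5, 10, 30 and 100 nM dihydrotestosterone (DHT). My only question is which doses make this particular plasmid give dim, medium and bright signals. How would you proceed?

Your design suits your question, and one reporter is enough.

Reporter choice causes trouble when someone treats a promoter's output as a general measure of receptor activity. In COS-7 cells given wild-type receptor, PSA luciferase shows little induction at 1 nM DHT despite a large response at 10 nM. Yet the receptor is active at 1 nM, since it readily drives GRE2-TATA-Luc, a construct with two hormone response elements. Experience is mixed from lab to lab, which is why anyone studying low-dose receptor activity should first test the pair with vehicle and 0.1, 1 and 10 nM.

You are asking about the plasmid itself and measuring it directly at each dose. A dark well at 1 nM would simply be part of your answer.

Keep the solvent concentration equal across wells and read them all with identical settings. Plot mean light output against dose, then fit a Hill curve, the usual S-shaped dose response, with its slope free to vary. Take the doses giving about 10%, 50% and 90% of the rise as your dim, medium and bright settings.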